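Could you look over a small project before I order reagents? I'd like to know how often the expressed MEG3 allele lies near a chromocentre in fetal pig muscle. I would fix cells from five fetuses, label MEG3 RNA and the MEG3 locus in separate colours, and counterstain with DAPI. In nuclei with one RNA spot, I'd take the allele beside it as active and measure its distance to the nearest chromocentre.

A compact nuclear spot appears wherever enough copies of an RNA are concentrated, as they are at a gene being transcribed. It misleads you when it lies somewhere other than the gene. That happens with H19 in fetal pig muscle, where roughly three quarters of single spots are away from both loci.

Your tag is MEG3, which stays close to its locus in this same tissue. Being noncoding, like H19, does not count against it, and its spot is a reasonable marker of the expressed allele.

Collect stacks through whole nuclei and segment the chromocentres from DAPI with one consistent rule. Keep nuclei with two resolved DNA signals and one RNA spot, and label the adjoining allele as active. Measure in three dimensions from the centre of its DNA signal to the nearest chromocentre surface. Do the same for the other allele, which gives you a comparison within each nucleus. Define "near" before scoring, and calculate the proportion separately for each of your five fetuses. Order the reagents and proceed as planned.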